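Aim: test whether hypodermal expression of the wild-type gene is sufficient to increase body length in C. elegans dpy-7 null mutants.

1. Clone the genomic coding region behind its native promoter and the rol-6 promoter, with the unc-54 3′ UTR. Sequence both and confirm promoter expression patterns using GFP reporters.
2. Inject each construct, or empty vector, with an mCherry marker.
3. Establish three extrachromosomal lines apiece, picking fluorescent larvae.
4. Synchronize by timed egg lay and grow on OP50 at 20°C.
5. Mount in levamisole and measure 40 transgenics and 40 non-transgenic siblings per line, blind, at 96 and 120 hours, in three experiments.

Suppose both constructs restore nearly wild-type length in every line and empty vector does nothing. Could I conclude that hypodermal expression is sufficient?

A claim of sufficiency requires that the added gene causes the length increase and that its expression in the named tissue accounts for the effect. Transgenic animals differ from their siblings in carrying an array and expressing mCherry, as well as in having functional dpy-7. However, the empty-vector lines share those features and show no change. Siblings share plates and genetic background, and agreement among independent lines makes a peculiarity of one array implausible.

Developmental rate could also separate the groups, since a timed egg lay matches age rather than stage. By 96 and 120 hours at 20°C, though, both groups should be adults, and a modest delay could hardly explain the difference between dumpy and nearly normal length at both times. Levamisole contracts muscle and might shorten animals with different cuticles unequally, but that effect should be small beside a phenotype obvious in freely moving worms.

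The most serious alternative is expression outside the hypodermis. Multicopy arrays can leak, the unc-54 3′ UTR can favor some posterior intestinal expression, and promoter reporters would miss regulatory elements within the coding region's introns. Yet DPY-7 is a cuticle collagen, assembled and secreted apically by the epithelium that builds the cuticle. Stray production in gut or muscle has no plausible route to restoring that structure along the whole animal, and two promoters with checked patterns give the same result. Mosaicism, excess collagen or mistimed expression from the rol-6 promoter would tend to weaken rescue, so they cannot readily explain its success.

None of these risks seriously threatens the reading, and the experiment should go ahead as planned. With the stated results, it can be concluded with high confidence that hypodermal expression of wild-type dpy-7 is sufficient to increase body length in the null mutant. That conclusion does not depend on showing that hypodermal expression is necessary or that the arrays reproduce native expression levels.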